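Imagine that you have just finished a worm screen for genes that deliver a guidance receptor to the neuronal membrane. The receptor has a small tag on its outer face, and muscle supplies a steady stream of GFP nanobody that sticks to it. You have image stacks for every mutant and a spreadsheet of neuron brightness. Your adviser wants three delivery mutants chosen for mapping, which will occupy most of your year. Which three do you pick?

Nearly everyone sorts the spreadsheet and takes the dimmest three. You could then spend your year mapping endocytosis genes.

Think about where the label goes. Each labeled receptor that enters the neuron takes its GFP along, and you cannot count on endosomes to extinguish it promptly. Green means that a receptor has visited the surface at some time. If most of that light comes from inside, a mutant that stops uptake goes dim even with perfect delivery.

So open your wild-type images before ranking anything. Add up the light in puncta, add up the diffuse light, and compare them. Use RAB-7 and AP-2 markers to help distinguish endosomes from surface clusters. If endosomes dominate, flag every mutant that loses both brightness and puncta per micron as a possible uptake mutant. Image an AP-2 mutant alongside, because this effect has little testing across receptors.

Next, cross in an endogenous red tag on the receptor's tail and verify nanobody secretion. Red spread along the membrane suggests that delivery works. Red trapped inside the cell body earns a place among your three.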